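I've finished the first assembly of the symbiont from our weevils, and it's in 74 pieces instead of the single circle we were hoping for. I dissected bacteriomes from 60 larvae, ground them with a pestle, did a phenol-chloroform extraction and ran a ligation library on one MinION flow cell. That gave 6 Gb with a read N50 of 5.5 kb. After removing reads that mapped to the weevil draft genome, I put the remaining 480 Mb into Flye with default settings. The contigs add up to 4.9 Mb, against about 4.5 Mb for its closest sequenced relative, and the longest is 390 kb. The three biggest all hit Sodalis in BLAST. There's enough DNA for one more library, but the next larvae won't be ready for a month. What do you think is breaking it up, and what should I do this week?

My first suspect is the host filter. Insect drafts often contain symbiont sequence, so you may have discarded the reads that join your contigs. Next come repeats, since Sodalis genomes can be packed with insertion sequences and duplications, some too long for your reads. Variation among the 60 larvae is third. At roughly 100×, depth is ample.

This week, map all 6 Gb to your contigs and the relative with minimap2, recover the matching reads and rerun Flye with --meta, using --nano-hq for recent chemistry. Also assemble the unfiltered reads over 5 kb to catch missing regions. Pick out symbiont contigs by depth, GC and taxonomy, as the extra 400 kb could be weevil.

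Then compare the graphs in Bandage. Dead ends that now join implicate the filter, tangles around high-depth segments mean repeats, and bubbles suggest mixed strains.

Save the remaining DNA until you've seen that. If repeats are responsible, check its size and, if there's a good fraction above 20 kb and enough to tolerate losses, remove short fragments before making the library. Otherwise, wait for larvae, since more of the same reads will add little. Use one family if possible, lyse the bacteriomes with proteinase K without grinding, and handle the DNA with wide-bore tips, aiming for a read N50 above 20 kb.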